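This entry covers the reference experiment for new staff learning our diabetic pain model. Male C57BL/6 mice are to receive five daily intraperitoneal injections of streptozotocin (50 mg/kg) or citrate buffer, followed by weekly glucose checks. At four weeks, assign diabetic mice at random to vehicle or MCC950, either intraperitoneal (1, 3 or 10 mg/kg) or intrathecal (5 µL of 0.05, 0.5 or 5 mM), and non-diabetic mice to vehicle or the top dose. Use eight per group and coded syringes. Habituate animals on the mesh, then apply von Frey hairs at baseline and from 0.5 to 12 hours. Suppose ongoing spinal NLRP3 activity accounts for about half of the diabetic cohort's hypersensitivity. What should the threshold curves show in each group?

By four weeks, diabetic mice should withdraw from finer hairs than citrate controls. MCC950 inhibits NLRP3, so it should relieve the portion of this hypersensitivity that depends on continuing inflammasome activity. With spinal NLRP3 responsible for about half, full spinal inhibition should close about half the gap. Relief should build as downstream IL-1β signalling subsides and fade as the drug clears.

You may wonder whether relief could come from another target. MCC950 inhibits NLRP3 at nanomolar concentrations in cells, with off-target activity generally requiring far more. The top intrathecal dose does give high local concentrations, but the series spans a hundredfold range, and even the lowest dose gives roughly micromolar levels in about 40 µL of cerebrospinal fluid. An unrelated action would have to relieve pain substantially on top of the NLRP3 effect we already expect. General analgesia or motor impairment should also show up in the non-diabetic top-dose groups. There is little reason to expect such an action to reshape these curves.

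Non-diabetic mice should therefore keep high, flat thresholds with either vehicle or MCC950, because they have little spinal inflammasome activity to suppress. Diabetic mice given vehicle should stay low and flat throughout.

Diabetic mice given MCC950 should show a temporary, dose-dependent rise by both routes. As a rough guide, expect it to peak within the first few hours and largely fade by 12 hours. Intrathecal dosing may act sooner, and its upper doses may overlap once inhibition saturates. The lowest systemic dose may do little because only part reaches the cord. At the most effective doses, thresholds should recover about halfway towards the non-diabetic level before falling back to the diabetic baseline.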